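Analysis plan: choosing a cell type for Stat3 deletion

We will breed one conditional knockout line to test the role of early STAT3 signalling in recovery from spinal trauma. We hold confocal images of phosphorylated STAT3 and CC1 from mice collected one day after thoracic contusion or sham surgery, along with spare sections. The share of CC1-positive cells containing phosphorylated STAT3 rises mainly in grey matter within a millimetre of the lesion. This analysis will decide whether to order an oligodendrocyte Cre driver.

Double-positive counts arise from every cell that binds CC1, and one day after contusion these can include grey matter neurons near the lesion. The measured rate is f × N + (1 − f) × O, where f is the neuronal fraction of CC1-positive cells, and N and O are the positive rates in those neurons and in true oligodendrocytes. It can rise while O stays constant, which could lead us to delete Stat3 in the wrong lineage. Good sham staining offers no protection, because the neuronal labelling follows injury.

We will therefore stain the spare sections for CC1, phosphorylated STAT3, SOX10 and NeuN. Our primary outcome will be O per mouse, measured in cells with both CC1 and nuclear SOX10. Grey and white matter will be analysed separately at matched distances.

Evidence for the neuronal labelling is sparse, so we will estimate f from NeuN overlap in both groups, checking morphology because injury can weaken NeuN.

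We will order the oligodendrocyte driver only if O rises. An increase confined to neurons will favour a neuronal driver.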